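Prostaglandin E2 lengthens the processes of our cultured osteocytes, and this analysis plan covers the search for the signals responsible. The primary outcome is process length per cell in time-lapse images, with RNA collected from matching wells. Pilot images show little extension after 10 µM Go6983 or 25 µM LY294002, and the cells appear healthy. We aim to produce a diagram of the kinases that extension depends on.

Short processes in a treated well reflect everything the drug acts on. When two drugs share a target, one dependency can therefore look like two. Go6983 and LY294002 both reportedly affect L-type calcium channels and could stop extension that way while also inhibiting PKC and PI3K. Consistent replicates, healthy cells and reduced substrate phosphorylation would be expected under either explanation. The first full experiment will therefore include the following steps.

1. We will tabulate known off-targets at our doses, mark overlaps and establish whether the cells have functional L-type channels.
2. We will pair LY294002 with wortmannin at up to 1 µM, and Go6983 with an unrelated inhibitor covering the relevant PKC isoforms. These pairs take priority, so a shortage of wells will mean studying fewer pathways.
3. We will block the channel with two drug classes, using nifedipine and diltiazem separately.
4. We will titrate every drug with and without prostaglandin, flagging any that stops extension only well above its kinase-inhibiting dose.
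5. We will give PMA alone, and probe the canonical cAMP route with forskolin, 8-bromo-cAMP, selective PKA and Epac activators, and PKA inhibition. Activators address only sufficiency, and PMA misses atypical PKCs.
6. We will accept a negative result only if the drug worked throughout imaging. Wortmannin decays in medium, so we will replenish it and check phospho-Akt.
7. We will score transcripts separately from length. Preserved gene responses would suggest a working receptor and separate branches.

The diagram will show a kinase as required only where independent perturbations agree. If the second inhibitor suppresses the kinase and extension continues, we will label the pilot hit probably off-target. A result resting on one compound will be reported as drug sensitivity.

Because channel blockers also lose selectivity at high doses, channel involvement will remain provisional until we test knockdown and measure calcium entry under both kinase inhibitors.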